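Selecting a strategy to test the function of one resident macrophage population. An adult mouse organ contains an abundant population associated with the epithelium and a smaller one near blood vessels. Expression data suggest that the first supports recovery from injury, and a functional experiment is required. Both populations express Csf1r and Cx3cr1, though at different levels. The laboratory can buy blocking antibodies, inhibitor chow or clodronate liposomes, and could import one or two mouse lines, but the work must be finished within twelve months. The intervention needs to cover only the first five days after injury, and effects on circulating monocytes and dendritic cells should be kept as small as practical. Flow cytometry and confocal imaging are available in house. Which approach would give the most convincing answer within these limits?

I would cross Cx3cr1-CreER with Rosa26-iDTR mice, give tamoxifen, and wait before depleting with diphtheria toxin. Monocytes and most dendritic cells are replaced from unrecombined precursors during the wait, while long-lived macrophages stay sensitive. Homozygous parents give usable offspring in one generation, so allow five to six months for import and breeding, two for a pilot and the rest for experiments.

Start with tamoxifen at 75 mg/kg daily for five days and a four-week washout. Pilot about 200 ng of toxin intraperitoneally, beginning two days before injury and repeating every one to two days through day four. Controls should be Cx3cr1-CreER mice without iDTR, given both drugs, because the common knock-in lines lose one Cx3cr1 allele. Include uninjured depleted mice too.

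Selectivity is the main risk. If the epithelial population has higher Cx3cr1, one or two lower tamoxifen doses may favour it, but this needs testing. Count both populations, monocytes and dendritic cells by flow cytometry at injury and on days two and five, and confirm location by confocal imaging. Check that rapid turnover has not replaced your target cells during washout, and shorten it to two weeks if necessary. Microglia will also be hit, so monitor weight and gait, and deliver toxin locally if feasible.

If both populations disappear, or the perivascular cells express more Cx3cr1, add a comparison arm that preferentially removes perivascular cells. Clodronate liposomes may achieve this, depending on access, although they also affect monocytes. Impaired recovery only when the epithelial population is lost would support your hypothesis.

While breeding, pilot anti-CSF1R (AFS98, about 400 µg every two to three days) as your fallback. Brief blockade can deplete subsets unequally: in the adult submandibular gland it removes most epithelial macrophages and may relatively spare perivascular ones. Sparing varies between labs and may not apply to your organ, so check absolute counts and sections against isotype controls. If it proves selective, it could become the first choice, although it also reduces Ly6C-low monocytes and its effects outlast dosing. A defect shared with toxin ablation of both populations would then implicate the epithelial cells, without excluding a perivascular contribution. PLX5622 chow at 1,200 ppm is easier to withdraw, but will probably affect both populations and support only a general conclusion about macrophages.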